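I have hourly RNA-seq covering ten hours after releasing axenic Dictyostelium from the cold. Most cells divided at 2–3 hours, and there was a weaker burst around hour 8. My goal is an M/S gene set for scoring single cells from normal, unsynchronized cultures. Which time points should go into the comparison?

Keep genes that peak at 5–7 hours and are significantly higher there than at 3 hours, leaving out 0–2 hours.

The first burst is tighter, but it poorly reflects normal M/S expression. Transcripts also peak before division is visible, and G2 growth genes are already cresting at hour 3. Centering on that burst can therefore turn your score backward.

These timings rest on limited evidence. Cluster your unsynchronized cells separately, check in which hours their division and growth markers peak, and shift the windows to match.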